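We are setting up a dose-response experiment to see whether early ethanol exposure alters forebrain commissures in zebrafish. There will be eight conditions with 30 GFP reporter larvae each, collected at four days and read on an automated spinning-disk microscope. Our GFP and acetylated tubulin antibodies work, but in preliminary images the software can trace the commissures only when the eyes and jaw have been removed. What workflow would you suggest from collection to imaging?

Release the brains in batches, with one tube per condition. Conventional paraformaldehyde fixation would leave you dissecting 240 heads, or about twenty hours of work.

1. At collection, anesthetize the larvae and fix overnight at 4°C in 2% trichloroacetic acid in PBST (PBS containing 1% Triton X-100). This choice matters most, since cross-linked larvae may not digest the same way.
2. Wash well in PBST and rock with 1 mg/mL collagenase in PBS for 10–20 minutes.
3. Wash out the enzyme with PBST as soon as disintegration starts, or at 20 minutes.
4. Gently swirl each group in its own dish of PBST and gather the freed brains.
5. Block, stain with both primaries at 1:1,000 and secondaries at 1:500, and orient the brains for imaging.

Have the software locate specimens by antibody fluorescence, because this fixative blurs bright-field anatomy. It also damages some antigens, so validate new markers against paraformaldehyde controls.

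Recovery rates are unknown. Pilot the digestion on untreated and top-dose larvae, checking that both give whole brains and that control commissures are unbroken.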